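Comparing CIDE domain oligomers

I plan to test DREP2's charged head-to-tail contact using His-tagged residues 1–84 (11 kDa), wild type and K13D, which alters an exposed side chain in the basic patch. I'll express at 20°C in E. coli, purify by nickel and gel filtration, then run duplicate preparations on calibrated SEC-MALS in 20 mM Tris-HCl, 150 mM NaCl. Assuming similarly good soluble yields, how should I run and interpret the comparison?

Let's start with what the mutation should do. CIDE domains assemble by placing a basic face against a neighbour's acidic face. Swapping lysine for aspartate puts a negative charge into that contact, so we expect weaker assembly if K13 participates.

Could we lose oligomers simply because the mutant misfolds? We would need to destabilise it enough to unfold a substantial fraction under the running conditions. An exposed lysine usually contributes little to the core, and similarly good soluble yields argue against serious damage. Misfolding also tends to give aggregates or broad, early peaks. If we see a compact, symmetrical peak with monomer mass, it becomes an unlikely explanation. A circular dichroism comparison would offer inexpensive extra support.

We also need to allow for reversible assembly, because apparent size depends on concentration and the column dilutes the sample. A severalfold mismatch could mimic a modest mutant effect, but we can readily avoid that by matching loads and keeping track of all the soluble peaks during preparative gel filtration.

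So we can run the comparison as planned, with both proteins in the same Tris and 150 mM NaCl buffer, at the same temperature and injection volume. Loads of roughly 1, 3 and 6 mg/mL would reveal concentration dependence and give useful scattering from an 11 kDa monomer. We should check recovery and read mass across each peak from scattering and refractive index, since elongated oligomers make elution position misleading. We expect wild type to give larger, possibly heterogeneous assemblies, with K13D shifted towards 11 kDa. That outcome in both preparations would support a role for K13 in the charged head-to-tail contact. A partial shift would indicate a weakened contact, while unchanged masses would mean that this substitution is insufficient to disrupt assembly at those concentrations.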